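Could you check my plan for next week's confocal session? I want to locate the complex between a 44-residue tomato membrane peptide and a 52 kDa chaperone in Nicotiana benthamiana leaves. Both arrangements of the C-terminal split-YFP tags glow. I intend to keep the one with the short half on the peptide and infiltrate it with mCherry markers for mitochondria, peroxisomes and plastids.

Keep both arrangements and image each against all three markers, making six mixes plus controls. Even the short half outweighs your peptide, and either half can obstruct targeting, so two glowing arrangements may reveal different organelles. Tag size cannot tell you which to trust.

Next, repeat with the peptide tagged at its N terminus. Start at OD600 0.1 per strain, image on day three, and titrate, since both terminus and expression can shift localization. Report each configuration separately, and exclude no organelle because one configuration missed it.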